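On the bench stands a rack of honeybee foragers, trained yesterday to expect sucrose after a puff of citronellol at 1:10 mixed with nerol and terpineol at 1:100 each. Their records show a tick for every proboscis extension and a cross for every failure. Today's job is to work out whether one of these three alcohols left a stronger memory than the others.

Suppose a tick appears whenever memory and odour intensity together exceed a threshold. At training concentrations, intensity can carry even a poor memory over it, so the three alcohols may score alike. As intensity falls, the poorest memories drop below threshold first. Therefore, also test all three at 1:1000, a tenth of the weakest training concentration, and see which still draws responses as the blend does. That factor is only lightly supported, so pilot it, and check that other bees can learn and discriminate each alcohol at that dilution.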